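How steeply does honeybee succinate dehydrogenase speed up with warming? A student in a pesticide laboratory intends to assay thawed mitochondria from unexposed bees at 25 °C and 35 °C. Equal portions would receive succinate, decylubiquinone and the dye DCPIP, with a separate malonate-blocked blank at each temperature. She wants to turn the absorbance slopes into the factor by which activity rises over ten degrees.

Ordinarily one adds decylubiquinone and compares slopes, which makes bixafen's apparent potency recipe-dependent in freeze-thawed bee mitochondria. Her reactions lack fungicide, so that objection does not apply.

Electrons pass from succinate through the enzyme and quinone to DCPIP, bleaching it. Absorbance equals εlc, the product of extinction coefficient, path length and dye concentration. Enzyme rate is therefore (s − b)/(εl), where s and b are the sample and blank bleaching slopes. Dividing the warm rate by the cool rate cancels εl:

Q10 = (s₃₅ − b₃₅)/(s₂₅ − b₂₅).

She should keep the decylubiquinone and report this ratio.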